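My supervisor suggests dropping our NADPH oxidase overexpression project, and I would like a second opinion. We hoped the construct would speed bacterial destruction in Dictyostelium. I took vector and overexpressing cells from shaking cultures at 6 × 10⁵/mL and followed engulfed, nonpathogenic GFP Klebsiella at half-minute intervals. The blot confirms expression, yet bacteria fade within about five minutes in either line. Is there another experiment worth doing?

Yes, repeat the comparison with denser cultures. Your vector cells finish within ten frames, which leaves a better line little room to stand out. Growth to 2–5 × 10⁶/mL can stretch the control half-life to around 17 minutes without obviously harming uptake.

That effect is unexplained and may differ in your background, so try vector cells alone at 0.7, 2, 3.5 and 5 × 10⁶/mL. Lock in the lowest density at which median fluorescence survival reaches 15–20 minutes and cells still move and eat normally.

Bring both lines to that count by seeding at target / 2^(t/d), where t is growth time and d is each line's doubling time. An overgrown control would flatter your construct.

Run the lines together in about eight independent experiments, following roughly 30 bacteria per line each time. From each experiment's Kaplan–Meier curves, compute 100 × control area / test area over 0–75 minutes. Values consistently above 100 support faster destruction in dense cultures, provided controls stayed slow, harvest counts matched, and phagocytosis and macropinocytosis were comparable.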